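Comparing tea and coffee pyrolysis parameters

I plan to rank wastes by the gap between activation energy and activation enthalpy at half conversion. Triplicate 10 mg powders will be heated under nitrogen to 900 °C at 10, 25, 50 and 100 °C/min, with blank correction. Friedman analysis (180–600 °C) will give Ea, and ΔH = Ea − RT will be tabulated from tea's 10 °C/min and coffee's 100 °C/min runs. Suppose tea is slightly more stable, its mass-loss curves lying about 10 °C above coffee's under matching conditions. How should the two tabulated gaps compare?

Your gap is Ea − (Ea − RT), which is simply RT. The Friedman energy cancels, so the comparison depends only on how hot each powder is when it reaches half conversion in the run you selected.

Consider what a tea particle experiences at 10 °C/min. It spends about ten minutes passing from 250 to 350 °C, giving its polysaccharides time to break down, and reaches half conversion at perhaps 330 °C. A coffee particle on the same ramp would get there at about 320 °C. At 100 °C/min, however, that coffee particle crosses the same interval in one minute. It arrives at 320 °C with much less of its material decomposed and must become hotter before half the loss is complete.

The question is whether that delay exceeds tea's 10 °C advantage. A tenfold faster ramp raises the temperature by roughly 2.3RT²/Ea, which is about 30–45 °C for temperatures near 600 K and plausible energies of 150–230 kJ/mol. Keeping the shift below 10 °C would require around 700 kJ/mol, which is unrealistic for these wastes at half conversion. Any thermal lag in the fast run would raise coffee's recorded temperature further.

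You should therefore expect coffee's tabulated gap to be slightly larger, even though tea is more stable. As rough figures, coffee at 630 K gives 5.2 kJ/mol, against 5.0 kJ/mol for tea at 603 K, and that ordering comes from the mismatched heating rates. Using the same rate for both, which your runs already allow, would put tea ahead by only about 0.08 kJ/mol. Even then the gap merely restates temperature and says nothing further about how favourable the reaction is, so I would rank the wastes directly by half-conversion temperature at a common heating rate and report Ea separately.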